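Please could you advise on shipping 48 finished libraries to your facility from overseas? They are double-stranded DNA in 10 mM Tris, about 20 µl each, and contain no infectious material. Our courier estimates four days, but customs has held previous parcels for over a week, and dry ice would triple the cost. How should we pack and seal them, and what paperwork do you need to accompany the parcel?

Skip the dry ice. Double-stranded libraries in Tris tolerate a couple of weeks at ambient temperature, so leaks and evaporation are the main risks.

Use low-bind screw-cap tubes with O-rings, boxed and bagged with absorbent material and padding. A plate also works if firmly heat-sealed, but adhesive seals can lift in flight. Keep 5 µl of each library as a backup, and dispatch on a Monday.

Include three copies of a pro forma invoice with a nominal value, and a signed declaration on letterhead stating "purified, non-infectious DNA for research only" and the source organism. Check with us before dispatch whether that source needs an import permit.

Please enclose and email a sample sheet listing names, indexes, library kit, concentrations and fragment sizes, and send us the tracking number.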